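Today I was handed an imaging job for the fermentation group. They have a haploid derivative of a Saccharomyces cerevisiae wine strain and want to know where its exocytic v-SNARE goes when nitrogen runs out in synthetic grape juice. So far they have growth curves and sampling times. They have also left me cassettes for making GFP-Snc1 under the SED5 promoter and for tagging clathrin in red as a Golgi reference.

Before building anything, I should ask whether an empty image would mean anything. In acetate starvation, low-level GFP-Snc1 goes diffuse in nearly every cell, while identically tagged Snc2 still lights up enlarged trans-Golgi compartments. With Snc1 alone, I could report that v-SNARE compartments vanish when they are still there.

Nitrogen-depleted juice is a different stress, though, and this is a different background. The reason the paralogs differ is unknown, so I cannot assume that Snc2 will win. I will build both, each with one N-terminal GFP at its own locus under the SED5 promoter.

Clathrin worries me too. It sits on the membrane surface and comes off when acetate starvation lowers Golgi PI4P. I will use the integral protein Drs2, with three mCherry copies at its C-terminus.

I will image growing cells first, then early and late depletion. At each point I will count cells with foci in each color before testing overlap, and follow whichever paralog remains visible. If one turns diffuse, I will describe that without calling it inactive.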